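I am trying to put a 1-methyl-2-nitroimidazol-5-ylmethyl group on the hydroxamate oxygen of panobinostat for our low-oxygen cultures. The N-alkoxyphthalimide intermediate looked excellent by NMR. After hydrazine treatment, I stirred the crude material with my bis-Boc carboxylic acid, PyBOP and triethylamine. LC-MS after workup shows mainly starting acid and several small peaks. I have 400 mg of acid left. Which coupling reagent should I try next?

Traces like yours arise when the nucleophile decomposes before coupling, and this nitroimidazolylmethyl hydroxylamine is unstable. Another activator is unlikely to help, so reverse the order. Convert your protected acid to its hydroxamic acid with carbonyldiimidazole and hydroxylamine hydrochloride. Deprotonate that with sodium hydride (1.0–1.1 equivalents) in dry DMF at −5 °C for 20 minutes, add an equal amount of the chloromethyl nitroimidazole, and leave it for 18 hours at room temperature. Expect about 70–85% O-alkyl product. The chloride is a potent alkylator, and hydride in DMF can run away, so keep batches small and unheated.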